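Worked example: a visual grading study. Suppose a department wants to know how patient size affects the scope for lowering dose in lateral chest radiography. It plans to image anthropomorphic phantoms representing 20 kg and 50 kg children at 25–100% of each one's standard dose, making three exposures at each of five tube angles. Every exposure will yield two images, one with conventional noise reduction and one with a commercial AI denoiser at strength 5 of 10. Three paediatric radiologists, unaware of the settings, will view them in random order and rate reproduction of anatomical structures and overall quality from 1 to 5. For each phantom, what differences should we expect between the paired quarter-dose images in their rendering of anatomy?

Each pair comes from one exposure, so both images start with the same photons and anatomical information. At quarter dose, relative quantum noise roughly doubles. Ratings respond to how clear structures appear, which depends on graininess as well as faithful detail.

The denoiser could invent or distort anatomy. Gross fabrication is unlikely at a middle setting, because the spine, sternum and diaphragm remain well above the noise. Smoothing away faint edges is more plausible, and a cleaner image could score higher even if no additional anatomy became visible. Phantoms also have simplified fine anatomy, limiting how much loss can show. Comparison with conventional full-dose images at the same angle provides a check.

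Size matters less than raw attenuation suggests, because each phantom receives a quarter of its own standard dose, which already compensates at least partly for thickness.

For both phantoms, the paired images should therefore show the same structures in the same places, with the AI version less mottled and probably rated modestly higher, especially for overall quality. Fine detail lost in noise will not be reliably restored. The 50 kg phantom may remain poorer through the shoulders and upper spine, but which phantom benefits more depends on the actual detector exposures.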